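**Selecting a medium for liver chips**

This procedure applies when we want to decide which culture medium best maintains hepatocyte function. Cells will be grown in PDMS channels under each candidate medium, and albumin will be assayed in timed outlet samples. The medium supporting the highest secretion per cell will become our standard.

Outlet albumin is what the cells secrete less what the device retains, so wall losses could distort our ranking.

1. **Coat with 0.5 wt% Lipidure-CM5206 in 1:9 (v/v) absolute ethanol/chloroform.** This is the key step. Ethanol alone can leave PDMS binding albumin as untreated walls do, whereas the mixture reduces binding.
2. **Use the fume hood and start with brief contact on a spare.** Chloroform is toxic, and swelling can deform or delaminate chips.
3. **Dry thoroughly, then autoclave for 20 min at 120 °C.** Hepatocytes need sterile channels free of solvent.
4. **Measure albumin recovery in each medium without cells.** Use the expected secreted concentration and include any collagen floor. Our levels may fall well below the 0.23 mg/mL at which the coating is known to help, and surfaces lacking polymer are unprotected.
5. **After fixation, wash with ethanol and heat-sterilise.** Blocking holds for several reuses, but monitor viability for signs of fixative carryover.

Choose the standard medium from chips coated this way, with recovery taken into account.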